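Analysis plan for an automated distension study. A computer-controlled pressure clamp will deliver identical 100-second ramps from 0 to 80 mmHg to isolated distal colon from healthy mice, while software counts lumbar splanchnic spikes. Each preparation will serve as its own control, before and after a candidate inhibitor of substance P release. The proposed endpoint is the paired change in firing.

Precise pressure control won't rescue this endpoint, because even NK1 blockade with aprepitant doesn't detectably reduce firing on these ramps. It does cut the response to slow filling to 120 mmHg by about a third.

We will therefore give separate preparations candidate, vehicle or 10 µM aprepitant, then fill once to 120 mmHg at 1 mL/h. Baseline-subtracted firing will be scaled to the peak of the second of two pretreatment ramps to 40 mmHg. The primary comparison will be area under the pressure-response curve against vehicle, with aprepitant as the positive control.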